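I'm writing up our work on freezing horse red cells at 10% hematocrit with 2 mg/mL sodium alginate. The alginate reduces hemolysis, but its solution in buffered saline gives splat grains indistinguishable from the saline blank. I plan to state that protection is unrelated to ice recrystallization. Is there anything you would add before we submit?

Hold that sentence, because an additive can be inactive alone yet inhibit recrystallization among cells. Repeat your two groups alongside washed red cells at 10% hematocrit, with and without 2 mg/mL alginate, in independent triplicates. Using mean largest grain size, G, compare G(alginate + cells)/G(cells) with G(alginate)/G(saline). If the former is clearly lower than both one and the latter, report inhibition with cells that may contribute to protection. Precedent is slim, so alginate may remain inactive, which would strengthen your argument. Until then, describe activity with cells as untested.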